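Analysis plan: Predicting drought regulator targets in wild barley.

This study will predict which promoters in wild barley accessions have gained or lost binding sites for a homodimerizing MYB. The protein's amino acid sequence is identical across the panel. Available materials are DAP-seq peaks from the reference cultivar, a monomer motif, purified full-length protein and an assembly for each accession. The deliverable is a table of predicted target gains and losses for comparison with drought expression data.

The predictions depend on a complete set of site models. A search for two consensus copies handles separated halves, but at gaps near 0–1 bp one half may prefer quite different bases. That search could omit the most frequent dimeric site, and its gains and losses with it. Evidence for drastic alteration is limited, so the plan tests for it directly.

1. We will count consensus pairs by orientation and gap against a background preserving monomer abundance. Negative results at short or overlapping spacings will remain unresolved.

2. Most effort will go into learning complete dimer matrices with both halves unconstrained. We will perform high-throughput SELEX with long random inserts and full-length protein, since truncation can change spacing preferences. Each enriched seed and its single-mismatch neighbors will yield a matrix, with several permitted per arrangement.

3. Should SELEX fail, we will orient and align single monomer matches, find enriched words at fixed flanking offsets and build matrices from those subsets. Ordinary discovery on peaks undersamples long motifs. This fallback is untested and will be assessed on reserved peaks.

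4. Scanning will start at p = 0.00001, with enrichment defined as peak hits divided by shuffled-peak hits. We will then change the informative bases of each altered half in its matrix and require a sharp fall in matches, to exclude enrichment driven by the normal half.

5. Bound and unbound windows will be scored by their best match. We will compare the area under the precision–recall curve for monomers alone and with each dimer added, and inspect peaks with high dimer but low monomer scores. Gains will support altered motifs, while their absence will not disqualify conventional ones.

6. We will retain enriched conventional arrangements and validated altered ones, confirming dimer binding by gel shift against a single-site probe. For any borrowed matrix, we will check whether simulated sequences selected with a looser motif reproduce its enrichment.

7. Finally, we will scan orthologous promoters with the monomer and retained dimer matrices and tabulate predicted gains and losses.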